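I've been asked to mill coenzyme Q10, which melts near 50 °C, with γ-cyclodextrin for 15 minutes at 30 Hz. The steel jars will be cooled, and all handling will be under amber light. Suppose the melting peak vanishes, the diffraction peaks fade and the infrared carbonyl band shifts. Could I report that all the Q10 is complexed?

Light damage is the obvious worry, but opaque jars and amber lamps cover that. What bothers me is that my three confirmations all ask whether the starting material has stopped looking like itself. Tests with a common weakness go wrong together, so their agreement adds little. Antibodies from different suppliers can pick out the same wrong band on a blot, probably because they recognise overlapping parts of the protein.

Here, damaged Q10 could lose its crystal signals and change its spectrum just as included Q10 would. I would overestimate both complexation and content.

Brief, cooled milling can cost lipoic acid about 40% of its content behind just such results, probably through heat and shear at impacts. For Q10 that is only a suspicion, so I'll assay several fresh portions by HPLC, beside an unmilled blend. If recovery is low, I'll extract longer and assay rinses of the jar and balls. If the drug is still missing, I'll compare spray-drying and freeze-drying by recovery before making any claim about a complex.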